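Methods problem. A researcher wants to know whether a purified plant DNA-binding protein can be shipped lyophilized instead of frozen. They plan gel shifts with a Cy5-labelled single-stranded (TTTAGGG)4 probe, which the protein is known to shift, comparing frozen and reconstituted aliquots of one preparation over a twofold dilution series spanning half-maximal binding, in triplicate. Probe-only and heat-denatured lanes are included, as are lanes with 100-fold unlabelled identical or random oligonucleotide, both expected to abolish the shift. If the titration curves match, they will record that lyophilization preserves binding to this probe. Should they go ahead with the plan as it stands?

Start with the claim to be recorded, which is that lyophilization preserves binding to this probe. The design must be able to reveal a loss of that binding, and the shifted band must be attributable to the protein.

The most conspicuous feature is that random oligonucleotide is expected to abolish the shift. That would undermine a claim of telomeric sequence specificity, but no such claim is being made. A protein with general affinity for single-stranded DNA should be competed by a hundredfold excess of either oligonucleotide. Competition still shows that the interaction involves DNA rather than merely Cy5, while the heat-denatured lane tests its dependence on folded protein.

Next, consider whether damage could be concealed. At one saturating concentration, a half-dead sample could look intact. Here the series spans half-maximal binding, so losing half the active protein would displace the curve by about one dilution step, which triplicates should resolve. This holds whether the midpoint reflects affinity or stoichiometric titration of the probe. Material lost to aggregation or incomplete redissolution would likewise appear as weaker binding per aliquot.

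The probe also merits thought, because four TTTAGGG repeats can fold into a G-quadruplex, depending on the cations present. Folding could alter how much is available to bind. However, the protein is already known to shift this probe, and both arms use the same probe and binding conditions. Reconstitution to the original volume restores the nonvolatile salts, and the probe-only lane identifies any bands due to DNA alone.

Finally, using one preparation limits what can be said about variation between batches, but it isolates the treatment, which is the purpose of this comparison. The proposed wording also makes no promise about indefinite storage or other activities.

The answer, with good confidence, is yes. They should proceed with the plan unchanged, and matching curves will justify recording that lyophilization preserves binding to this probe, within the resolution of the titration.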